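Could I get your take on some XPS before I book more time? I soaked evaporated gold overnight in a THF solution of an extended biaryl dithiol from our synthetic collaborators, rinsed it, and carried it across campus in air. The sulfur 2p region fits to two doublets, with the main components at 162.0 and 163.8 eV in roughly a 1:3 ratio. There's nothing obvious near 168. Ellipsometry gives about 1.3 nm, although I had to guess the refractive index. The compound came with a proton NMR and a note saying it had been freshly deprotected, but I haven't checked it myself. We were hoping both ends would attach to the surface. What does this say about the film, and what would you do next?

You have gold-bound thiolate, but most molecules probably aren't attached at both ends. The 162.0 eV doublet is bound sulfur, while 163.8 is usually free thiol or disulfide, which XPS can't readily distinguish. Nothing at 168 means the walk caused no appreciable oxidation to sulfonate.

My best bet is a layer attached through one end, with some extra material on top. Two-ended binding would give mostly 162.0. One-ended binding gives 1:1 before attenuation, and an upright film screens the buried sulfur enough to approach your ratio. If the sulfurs sit close together, as in a 2,2′-dithiol, that explanation is much weaker, and physisorbed or disulfide-linked material is likelier. Your 1.3 nm argues against a thick multilayer, but compare it with the molecular length and refit with indices from 1.45 to 1.7.

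Before booking, check the compound by fresh NMR, integrating SH and looking for residual protecting group, or by Ellman's assay. Freshly deprotected dithiols can oxidise in transit, and leftover thioether or thioacetate also appears around 163 to 164 eV. Reduce any disulfide, or ask for repurified material if deprotection is incomplete. If it came from a 2,2′-bis(methylthio)biaryl and hot thiolate, ask for an accurate mass too. That step can expel one sulfur to give the dibenzothiophene, 34 mass units below the dithiol, which also appears near 164 eV and can't be rescued by reduction.

Then make films on freshly cleaned gold in degassed, peroxide-free solvent, under nitrogen and in the dark. Compare your current conditions with 10 to 50 micromolar for one to two hours, since low coverage favours two-ended binding. Rinse thoroughly, sonicate briefly if the gold has an adhesion layer, and screen by ellipsometry. Thinning with solvent indicates physisorption, while thinning only after TCEP indicates disulfide links.

Take the best films for XPS at normal and grazing emission, with a monothiol control, collecting sulfur first to limit beam damage. A relatively stronger 163.8 signal at grazing emission puts the unbound sulfur on top. If clean, dilute films still stand up, the geometry probably disfavours double attachment, and I'd ask your collaborators about flexible methylene spacers.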